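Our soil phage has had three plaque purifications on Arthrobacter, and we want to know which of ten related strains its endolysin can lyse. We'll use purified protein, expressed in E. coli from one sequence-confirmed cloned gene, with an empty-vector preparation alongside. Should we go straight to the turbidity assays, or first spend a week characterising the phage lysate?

Go by what enters the assay. You are assigning a range of activity to one agent from a plaque-picked source, which can be risky. Three rounds can leave two unrelated phages together, and their combined hosts may then be credited to one. That is why a phage's host range calls for genome assembly and electron microscopy.

For that error to occur, though, the second agent has to be in the material tested. Yours contains the product of a single cloned gene and none of the lysate. Any companion phage was left behind at cloning.

Start the turbidity assays. Use equal protein concentrations and matched cell densities across the ten strains, compare each with its empty-vector control, and report the spectrum as that of the sequenced endolysin.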